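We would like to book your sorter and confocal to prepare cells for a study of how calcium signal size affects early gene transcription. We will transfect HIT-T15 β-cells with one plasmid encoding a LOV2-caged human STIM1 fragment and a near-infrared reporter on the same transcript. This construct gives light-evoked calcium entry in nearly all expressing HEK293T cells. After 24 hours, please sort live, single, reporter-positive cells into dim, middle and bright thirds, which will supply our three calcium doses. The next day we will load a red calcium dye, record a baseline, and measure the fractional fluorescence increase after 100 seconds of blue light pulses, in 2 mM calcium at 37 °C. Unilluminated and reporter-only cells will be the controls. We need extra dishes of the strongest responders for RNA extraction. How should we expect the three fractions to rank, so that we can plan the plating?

Because the reporter and the STIM1 fragment share a transcript, brightness should be a reasonable guide to how much construct a cell makes. Expression will drift overnight, but the thirds should broadly keep their order. Exciting the near-infrared reporter and red dye should barely activate LOV2, and your reporter-only cells will reveal effects of blue light itself. The doubtful step is from more construct to a larger calcium response.

The fragment works by opening the cell's own Orai channels, so once there is enough to engage them, extra protein adds little to the peak. Meanwhile, the LOV2 cage is imperfect, and a small fraction is open even in darkness. The more protein a cell makes, the more active fragment it carries during the two days before imaging. Bright cells could therefore start with raised calcium, fewer channels left to recruit, and more calcium-dependent inactivation. Responses in nearly all HEK293T cells show that the construct works, but say nothing about how amplitude varies with expression in a β-cell line with its own channel supply.

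Your measurement divides by the baseline, which makes this especially important. As an illustration, a cell going from 100 to 300 units shows a 200% increase, whereas one going from 200 to the same ceiling shows 50%. Unilluminated controls would look flat in either case once normalised. Bright cells might thus supply your smallest calcium step, while prolonged calcium exposure had already altered the early genes you want to study.

My expectation is that dim cells will respond most, middle cells next and bright cells least. I am only moderately sure that bright will come last, and less sure of the top two, since the dimmest cells may have too little fragment. Compare unnormalised baselines with identically loaded reporter-only cells to look for dark activity, and assign the dose labels only after measuring the responses. For plating, make your extra RNA dishes mainly from the dim fraction, with the remainder from the middle.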